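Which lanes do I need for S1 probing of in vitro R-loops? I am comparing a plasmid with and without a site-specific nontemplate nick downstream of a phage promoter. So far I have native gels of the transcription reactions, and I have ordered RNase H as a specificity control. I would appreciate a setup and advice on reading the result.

Your RNase H control may be the most heavily cut lane, even when everything works. In an intact plasmid, the displaced strand reanneals once the RNA is gone. At a nick, it can become a loose flap that folds up, probably through ordinary hairpins. RNase H then leaves a stretch of unpaired template, which S1 severs.

**Preparation.** Run the nontemplate sequence after the nick through a DNA folding program. Treat strong folding as a hint, since there is no validated threshold. Check that nicking is essentially complete, and linearize at a site that places the nick well off center. S1 also attacks opposite nicks, so lower its dose until untranscribed, nicked DNA is almost untouched.

**Lanes.** You need four substrates: nicked and unnicked, each with and without transcription. Split each among buffer, RNase H, S1 and both enzymes. Make the double digest simultaneous, because gaps might close before a later S1 addition. Cleavage has only been demonstrated that way. If you want sequential digests, run several delays alongside it.

**Interpretation.** Call the total length L, the distance from the upstream end to the nick n, and the hybrid's extent beyond the nick h. Expect a crisp fragment at n and a smear near L − n − h, with h around 100–200 nucleotides. These should be prominent only in the nicked, transcribed double digest. Most molecules lack R-loops, so a strong full-length band is normal. S1 alone should chiefly erase the slow smear, and unnicked DNA should break very little.

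**Independent checks.** Judge RNase H activity by disappearance of the S9.6 supershift. Don't use loss of a bisulfite footprint as proof of restored duplex, since structures can outlast it. If you have atomic force microscopy, look for forks or blobs that survive RNase H only on nicked molecules.

The evidence is confined to one GC-skewed region in vitro. A weakly folding flap may just reanneal, so let these controls decide for your insert.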